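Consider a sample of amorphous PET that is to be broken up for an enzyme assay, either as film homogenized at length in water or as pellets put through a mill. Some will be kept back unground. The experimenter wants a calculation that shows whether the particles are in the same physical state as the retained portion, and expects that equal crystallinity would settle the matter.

Begin with a mass balance. Each gram of PET is divided among crystals (Xc), a mobile amorphous fraction (MAF) and a rigid amorphous fraction (RAF):

Xc + MAF + RAF = 1.

Fixing Xc fixes only the sum of the other two. Prolonged wet homogenization of film moves material from MAF to RAF with Xc practically constant, so a second observable is required.

Differential scanning calorimetry, calibrated for heat capacity, supplies both. The first heating must be used, since melting destroys the processed state.

The melting enthalpy ΔHm counts original crystals plus those grown during the scan. Removing the cold-crystallization enthalpy ΔHcc and dividing by the value for fully crystalline PET gives:

Xc = (ΔHm − |ΔHcc|)/(140 J/g).

At the glass transition only mobile chains gain freedom, so the heat-capacity step ΔCp is proportional to their amount. Scaling by the fully amorphous value gives:

MAF = ΔCp/(0.405 J/(g·K)).

The balance then yields RAF = 1 − Xc − MAF. At constant Xc, any loss of step height is therefore a gain in RAF.

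Pellets milled without pre-freezing gain RAF too. Freeze them in liquid nitrogen beforehand, and solve for all three terms in both ground and retained portions before declaring a match.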